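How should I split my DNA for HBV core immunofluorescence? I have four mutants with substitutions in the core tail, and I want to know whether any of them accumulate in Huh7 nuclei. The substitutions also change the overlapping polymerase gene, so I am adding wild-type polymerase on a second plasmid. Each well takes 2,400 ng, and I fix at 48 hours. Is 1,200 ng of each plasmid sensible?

Best answer: Start with 300 ng polymerase and 2,100 ng core plasmid, for wild type and all four mutants. An equal split seems safe for complementation, but extra polymerase tends to keep core in the cytoplasm, so you could overlook a nuclear mutant. Stay below one-fifth of the core plasmid's mass, which means under 400 ng of your total.

That limit comes from experience with one construct, so check yours. Once a mutant shows nuclear accumulation, fix its dose and try 0, 60, 125 and 250 ng polymerase, topping up with empty vector. Go lower if nuclear staining fades with dose.

Don't assume wild type will be cytoplasmic, since it can be quite nuclear early or at low expression. Look at a few doses and times, then compare mutants at matched dose and time with one antibody. Check expression by Western blot.

Score about 500 positive cells per coded sample in three independent experiments, and confirm shifts by fractionation. Call a mutant cytoplasmic only if it stays that way without added polymerase.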